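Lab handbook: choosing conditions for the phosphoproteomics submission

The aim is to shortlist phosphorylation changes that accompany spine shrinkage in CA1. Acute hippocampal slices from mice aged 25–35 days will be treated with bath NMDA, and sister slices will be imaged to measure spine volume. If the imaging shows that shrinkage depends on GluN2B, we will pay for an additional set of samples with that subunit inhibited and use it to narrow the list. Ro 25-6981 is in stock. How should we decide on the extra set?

Make this decision with conantokin-G, which competes at the glutamate site of GluN2B. Shrinkage in this preparation requires the subunit, but Ro 25-6981 leaves it intact. Using the stock drug would lead you either to cancel a useful sample set or to submit supposedly blocked tissue whose spines had shrunk normally.

1. Divide each animal's slices between vehicle and 2 µM conantokin-G. This choice matters most, because the antagonist removes about as much shrinkage as deleting GluN2B does.

2. Begin treatment 40 minutes before recording and include it in every later solution, so that it is in place when the agonist arrives and stays there.

3. Image CA1 spines before induction, since each spine must be judged against its own starting size.

4. Expose the slices to 20 µM NMDA for 3 minutes and follow the same spines for an hour. The expected values apply to this schedule.

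5. Express loss as (baseline volume − final volume) ÷ baseline volume. Expect around 0.15 in vehicle and a few hundredths in conantokin-G. This gap is what justifies the extra samples.

6. Do not accept a current recording in place of the imaging. Shrinkage relies on agonist binding and the GluN2B tail and needs no ion flow. Ro 25-6981 at 30 µM halves synaptic NMDA receptor current without protecting the spines.

7. If the resulting paper will firmly assign the pathway to GluN2B, confirm the imaging result genetically, because the selectivity of conantokin-G has not been completely mapped. Use conditional deletion in scattered CA1 neurons, as animals lacking the subunit altogether die.

8. Once the imaging shows the expected protection, book the additional set and prepare it with conantokin-G on the same dosing schedule.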